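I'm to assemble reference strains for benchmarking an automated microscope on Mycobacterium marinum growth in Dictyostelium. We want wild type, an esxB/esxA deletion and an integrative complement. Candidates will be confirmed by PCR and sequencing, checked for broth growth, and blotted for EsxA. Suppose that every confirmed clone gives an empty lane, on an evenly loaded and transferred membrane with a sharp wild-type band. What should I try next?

Most people would blame a dead antibody, but the wild-type band would dispose of that.

What bothers me more is using one assay's detection limit as the pass mark for a different process. A biological response may be close to full strength while its driver is still too scarce to measure. Cells with too little of the receptor US28 to show on a blot can go on signalling strongly, probably because a few receptors keep the downstream machinery nearly fully occupied.

For me the scarce driver would be EsxA, and the response would be multiplication in amoebae. I could end up declaring the construction a failure and screening colony after colony, with a suitable strain already in the freezer.

The next thing to try is an infection. A correct complement can reach roughly wild-type growth with EsxA undetectable, probably because very little is needed, though the evidence is too thin to promise that for each clone. I'll nominate three, and follow their fluorescence on our established plate reader with both reference strains for about 72 hours at 25°C, in at least three independent runs. I'll record all the outcomes, and use a clone that reliably beats the mutant and nears wild type as the growth benchmark.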